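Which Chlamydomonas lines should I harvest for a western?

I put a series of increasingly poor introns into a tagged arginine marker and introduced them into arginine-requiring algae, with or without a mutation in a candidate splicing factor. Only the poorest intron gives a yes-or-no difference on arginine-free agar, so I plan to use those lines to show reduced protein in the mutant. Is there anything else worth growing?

All-or-none growth arises when an intron pushes the mutant below the small amount of enzyme needed to survive. Your control may sit barely above that amount, still invisible on a western. So grow the intermediate lines too, and blot the whole series in both backgrounds, with the best-spliced version as a detection control. Pick the intron giving a strong control band and a clearly reduced mutant band, even if both lines grow without arginine. Keep the poorest intron for agar, and use it for westerns only if its control band proves clear.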